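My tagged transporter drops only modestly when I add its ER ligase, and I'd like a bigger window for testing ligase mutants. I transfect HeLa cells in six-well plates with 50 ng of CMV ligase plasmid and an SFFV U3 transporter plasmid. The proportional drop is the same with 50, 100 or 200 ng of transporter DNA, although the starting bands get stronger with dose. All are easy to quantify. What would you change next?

Most people would add more ligase, and that is the right move here.

It tends to fail when a heavily expressed substrate, typically driven by CMV, appears to swamp the cell's own degradation factors. The warning sign is that proportional loss improves as substrate expression falls. Your loss stays the same across a fourfold range of DNA that visibly changes expression, so substrate overload is not what limits your window. Keep the construct.

Fix the transporter at 50 ng and try 0, 50, 100, 250 and 500 ng of ligase, balancing DNA with empty vector. Divide each transporter signal by its no-ligase value, then divide by the corresponding ratio for an unrelated protein with the same tag and backbone.

Pick a dose giving clear but submaximal loss, because excess ligase could make a partly defective mutant look normal. Verify faster turnover at that dose with a chase. Then compare the mutants with wild type, checking that the ligases are expressed at similar levels.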